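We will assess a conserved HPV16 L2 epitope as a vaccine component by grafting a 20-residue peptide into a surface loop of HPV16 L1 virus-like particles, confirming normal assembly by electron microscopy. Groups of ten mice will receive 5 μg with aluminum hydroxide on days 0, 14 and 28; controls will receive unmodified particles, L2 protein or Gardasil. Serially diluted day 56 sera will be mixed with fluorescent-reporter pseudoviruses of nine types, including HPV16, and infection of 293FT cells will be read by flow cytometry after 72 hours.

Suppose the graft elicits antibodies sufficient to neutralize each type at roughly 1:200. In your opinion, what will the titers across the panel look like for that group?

Let's follow the particle into the mouse. A B cell meets a repetitive shell carrying our 20 L2 residues alongside roughly 500 residues of HPV16 L1 per subunit. Most of the exposed surface is still L1, so after three adjuvanted doses we should have antibodies against both.

Now we follow an HPV16 pseudovirus into that serum. During the preincubation, its L1 loops are already exposed, and antibodies begin coating them. Its L2 epitope is largely hidden until the capsid changes shape after attachment and furin cleaves L2. By then, anti-L1 has already neutralized it, even at dilutions where anti-L2 is negligible. The cytometer records a dark cell whichever antibody was responsible.

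Could our graft have destroyed the neutralizing L1 epitopes? It may damage an important one, and normal electron microscopy would not exclude that. But unmodified particles typically give titers of roughly 1:10,000 to 1:100,000 or more. We would need to lose about 98–99.8% of that activity just to bring it down to 1:200, which is unlikely with assembled particles and the other loops retained.

A pseudovirus of another type has different L1 loops and mostly escapes those antibodies, leaving anti-L2 to set its endpoint. Close relatives such as HPV31, if included, may receive a modest extra contribution from L1 cross-reactivity.

We should therefore expect a lopsided panel, with HPV16 far above the rest, roughly in the thousands to tens of thousands or higher, and the other eight near 1:200. The HPV16 titer will tell us little about the graft. Our evidence for L2 is neutralization of other types beyond that given by sera against unmodified particles. To measure its contribution against HPV16, we should deplete the sera with unmodified L1 particles and check that the L2 peptide competes away the remaining activity.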